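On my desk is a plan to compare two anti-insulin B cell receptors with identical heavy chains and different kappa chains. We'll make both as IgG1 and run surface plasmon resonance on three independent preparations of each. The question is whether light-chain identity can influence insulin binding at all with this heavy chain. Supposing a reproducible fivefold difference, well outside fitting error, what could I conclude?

These are receptors being studied as soluble copies, and an order found in one format may not survive in another. For insulin binders this close, the weaker IgG can prove the stronger surface receptor, though nobody knows why. That would undermine any conclusion about which cell captures more.

Does my conclusion need that order? I'm asked only whether exchanging the light chain can make a difference. The two IgGs are otherwise identical, so a real difference between them is sufficient. Their order on cells might hold, narrow or flip, and none of those outcomes would undo it.

I'll run the comparison as planned. If the difference appears, I'll report both IgG affinities and conclude that the light chain can influence insulin binding with this heavy chain.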